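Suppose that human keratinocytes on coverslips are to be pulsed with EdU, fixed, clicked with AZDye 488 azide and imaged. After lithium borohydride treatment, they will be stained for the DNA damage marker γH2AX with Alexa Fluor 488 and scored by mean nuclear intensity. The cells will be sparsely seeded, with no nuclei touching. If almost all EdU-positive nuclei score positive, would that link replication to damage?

The familiar worry is that overlapping nuclei will be merged into false double positives, but sparse seeding removes it. Less obvious is that the inference depends on a chemical step having abolished an earlier signal. An instrument needs only some small feature to remain, and that feature may withstand rough handling. Membrane vesicles treated with the detergent Tween-20 can give a higher immunoassay count instead of a lower one, probably because their fragments still carry the markers being detected.

In this case the durable feature could be the clicked dye. Its light would be added to γH2AX in precisely the replicating nuclei, creating the association whether or not they were damaged. In paraffin sections of mouse tissue, EdU clicked with AZDye 488 stays bright through two borohydride treatments, whereas antibody-bound Alexa Fluor 488 bleaches well. The difference is unexplained, and cultured cells need their own test.

The result would therefore be uninterpretable without a control. Process a matching coverslip without the γH2AX antibody, and take the share of EdU-positive nuclei above threshold as the false-positive rate. To answer the biological question, put γH2AX in a spectrally separate channel. Otherwise, image it first, bleach at 1 mg/mL for 15 minutes, confirm removal, and only then click.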